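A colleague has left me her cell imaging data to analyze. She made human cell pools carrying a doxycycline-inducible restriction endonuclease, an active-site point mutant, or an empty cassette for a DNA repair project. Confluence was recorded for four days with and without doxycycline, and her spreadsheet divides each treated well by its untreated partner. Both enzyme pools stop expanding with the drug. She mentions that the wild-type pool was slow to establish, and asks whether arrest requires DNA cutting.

That slow start makes me doubt that untreated means enzyme-free. Inducible cassettes can leak, and a few DNA breaks can stall a cell. At full induction, even feeble cutting by the mutant might do the same, so shared arrest doesn't rule out catalysis.

I'll undo her normalization, calculate growth rates, and compare each pool with the empty cassette under the same treatment. The untreated wells come first. If only wild type lags there, that favors cutting as the cause, and I mustn't correct it away as uneven seeding. I'll ask for confirmation with counted cells from fresh, independent pools kept in tetracycline-free medium.

If both grow normally untreated and both arrest when induced, we need a doxycycline titration to look for a dose that separates them. If both lag untreated, we need lower basal expression.

I haven't demonstrated leak or residual cutting, and DNA binding alone could be harmful. I'll request a blot after brief induction and a second active-site mutation. Renewed growth under doxycycline at matching protein levels would implicate leftover cleavage.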